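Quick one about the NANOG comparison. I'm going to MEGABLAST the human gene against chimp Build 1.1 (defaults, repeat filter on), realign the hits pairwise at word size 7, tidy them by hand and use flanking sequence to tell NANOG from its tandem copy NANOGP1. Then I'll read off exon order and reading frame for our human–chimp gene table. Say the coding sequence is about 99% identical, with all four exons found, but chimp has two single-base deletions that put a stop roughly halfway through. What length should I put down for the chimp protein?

Reading a protein straight off a genome works for finished sequence, where every base is well supported. Does Build 1.1 have that property? It is a roughly fourfold shotgun draft, with stretches resting on one poor read, and single-base indels are a typical error there. Realignment and hand tidying would faithfully preserve them. Reads from NANOGP1 could also have been misassembled into the gene, which correct flanks wouldn't exclude.

Could the deletions be real? A stop halfway would remove the C-terminal activation region of a conserved pluripotency factor. Recent inactivation could leave 99% identity, so that figure doesn't settle it, but two errors in one weak stretch seem far likelier to me than chimpanzees losing normal NANOG.

I wouldn't enter the truncated length of roughly 150 residues. I expect the protein to match the human 305 amino acids, so I'd write "probably 305 aa, unconfirmed; two apparent frameshifts in Build 1.1, suspected draft errors". To confirm it, I'd check the traces and quality scores at both sites and a newer chimp assembly, or sequence both strands of a PCR product made with intronic primers that exclude NANOGP1.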